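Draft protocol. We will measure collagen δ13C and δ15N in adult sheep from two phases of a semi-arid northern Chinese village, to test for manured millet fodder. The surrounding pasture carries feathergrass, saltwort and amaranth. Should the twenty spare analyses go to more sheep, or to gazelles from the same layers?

Comments. Your flocks may differ in a second quantity that feeds δ15N, and whichever group has more of such a quantity gets undeserved credit. Maps of Neanderthal DNA can likewise mimic favourable selection, probably because longer inherited segments are easier to detect.

Here that quantity is wild C4 intake, which could make ordinary grazing resemble manuring. Wild C4 herbs can exceed neighbouring C3 herbs by about 2.3‰ in this region, or 1–5‰ by species. Reports are mixed, so choose the gazelles and check.

1. Estimate each animal's C4 fraction from δ13C.
2. Take the gazelles' slope of δ15N against that fraction as the offset, provided their diets vary enough.
3. Multiply it by the flocks' difference in C4 fraction, and subtract this from their δ15N difference.
4. Consider manuring only if the remainder clearly exceeds its uncertainty.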